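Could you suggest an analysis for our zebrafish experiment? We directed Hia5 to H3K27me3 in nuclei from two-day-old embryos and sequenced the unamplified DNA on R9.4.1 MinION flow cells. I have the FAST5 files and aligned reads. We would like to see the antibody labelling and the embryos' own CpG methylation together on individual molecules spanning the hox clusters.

Give each mark its own calling step. Megalodon's all-context model is tempting, but added 6mA alters the current and makes its CpG calls least reliable where your labelling is strongest.

Use Nanopolish for CpGs, because its hidden Markov model stays accurate without representing 6mA. Accept log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, dropping anything between. Score 6mA with nanoHiMe over roughly 50-bp windows, then merge by read name and coordinate. This advice has had little independent testing, so compare your hox methylation levels with bisulfite measurements.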